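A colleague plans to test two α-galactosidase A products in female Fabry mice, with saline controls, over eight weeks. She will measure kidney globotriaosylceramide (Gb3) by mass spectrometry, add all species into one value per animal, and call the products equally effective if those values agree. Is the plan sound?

The tissue is kidney, and that matters. In male Fabry mice, eight weeks of enzyme at 0.3–1 mg/kg lowers the kidney's non-hydroxylated Gb3 but spares the mono- and di-hydroxylated forms, leaving about half the total. Agreeing totals therefore cannot establish equal effect. The pattern is not established in females, so she should check by expressing all three classes as percentages of saline controls. If the hydroxylated forms are minor or fall in step, her total will do. If they are plentiful and unmoved, she should first try comparing non-hydroxylated sums, alongside totals.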